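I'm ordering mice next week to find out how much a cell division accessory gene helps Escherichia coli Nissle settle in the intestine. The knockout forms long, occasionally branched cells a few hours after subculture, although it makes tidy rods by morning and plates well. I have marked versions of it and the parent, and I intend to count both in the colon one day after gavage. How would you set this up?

Most people would mix the overnight cultures, but your tidy morning rods suggest that this could hide much of the defect. Regrowth inside the mouse may not reveal it. Order enough animals for two groups, giving one both strains in exponential phase and the other both in stationary phase. Confirm shapes at dosing and match viable counts. Calculate each mouse's knockout-to-parent ratio over its plated input ratio, then compare the logs between groups. There is little precedent for predicting the gap, so measure both before judging the gene unimportant.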